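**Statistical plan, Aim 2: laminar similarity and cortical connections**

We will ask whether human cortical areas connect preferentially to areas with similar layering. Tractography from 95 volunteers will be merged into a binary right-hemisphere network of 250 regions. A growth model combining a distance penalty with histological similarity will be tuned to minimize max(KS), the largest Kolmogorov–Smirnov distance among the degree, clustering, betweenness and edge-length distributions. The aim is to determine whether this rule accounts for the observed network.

Declaring success from a low score would confuse realistic distributions with correct wiring. The score is blind to regional identity, so well-scoring human models can put hubs in the wrong regions and recover fewer than a tenth of long intrahemispheric connections. Spatially smoothed random features can also equal the scores of biological ones.

**Outcomes.** We will simulate 100 binary networks from each fitted model, preserving the empirical nodes and edge count. Beside max(KS), we will report the Spearman correlation of simulated with observed regional degree. Recovery (shared edges divided by observed edges) and false discoveries (unmatched simulated edges divided by simulated edges) will be tabulated below 30 mm, at 30–90 mm and above 90 mm.

**Comparators.** We will fit a distance-only model and a random-similarity model using 20 maps smoothed through five rounds of neighbor averaging. Volunteers will be compared pairwise on max(KS), Jaccard edge overlap and degree correlation, at identical parcellation and density.

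**Decision.** Laminar similarity will count as supported only if it places edges and hubs better than both baselines and near the between-volunteer level. A low score alone will be reported as distributional agreement.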